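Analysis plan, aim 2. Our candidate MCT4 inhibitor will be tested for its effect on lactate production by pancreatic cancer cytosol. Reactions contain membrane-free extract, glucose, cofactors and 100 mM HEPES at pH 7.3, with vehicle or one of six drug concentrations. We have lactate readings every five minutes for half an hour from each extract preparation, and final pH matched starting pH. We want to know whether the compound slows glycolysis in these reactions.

The extract has no membrane, so lactate has no export step to pass through. In intact cells, partial transporter inhibition raises internal lactate, which can largely restore efflux, while a small fall in intracellular pH can slow glycolysis and imitate an export limit. Interpreting such cultures requires sustained flux, measured permeability and intracellular pH together. Here no transmembrane gradient can form and pH held steady, so an ordinary dose–response analysis is appropriate.

We will fit lactate against time over the linear range and divide each slope by the vehicle slope from the same preparation. Preparations will be the replicates. We will plot relative rate against log concentration with confidence intervals, fitting an IC50 only if the data span half inhibition. Lactate standards spiked with compound will reveal any assay interference.

A dose-dependent decline will be reported as inhibition of cytosolic lactate production. Because responses to MCT inhibition vary among laboratories and cell types, anyone extending the conclusion to living cells should test it in their own line.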